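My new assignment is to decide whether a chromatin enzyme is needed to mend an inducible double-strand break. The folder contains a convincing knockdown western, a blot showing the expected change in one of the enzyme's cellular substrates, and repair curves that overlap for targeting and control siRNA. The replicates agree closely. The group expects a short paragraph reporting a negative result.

What would make that paragraph true? The break must have been repaired while the enzyme's function there was suppressed. Neither blot tells me that. A single site may need very few molecules, so the remaining pool could load it substantially, perhaps after a delay. Close replicates would just reproduce that situation.

So I need ChIP for the enzyme and its local substrate mark across the whole repair period. I'll collect uncut cells, cells at the end of induction, and early, middle and late recovery samples, taking westerns and repair PCR from the same material. Transfection might shift recruitment, so my transfected controls will set the schedule.

I'll put primers beside the cut so broken molecules count, include a distant locus, and check that cutting is comparable. After subtracting IgG from percent input, I'll divide knockdown occupancy by control wherever control is clearly above background. I'll normalize the mark to total histone.

If occupancy and local activity stay suppressed, I can call the enzyme dispensable here. If it still arrives, I need a knockout, degron or inhibitor, checked locally too. For now, my paragraph says that repair was unchanged at this depletion and the requirement is unresolved.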